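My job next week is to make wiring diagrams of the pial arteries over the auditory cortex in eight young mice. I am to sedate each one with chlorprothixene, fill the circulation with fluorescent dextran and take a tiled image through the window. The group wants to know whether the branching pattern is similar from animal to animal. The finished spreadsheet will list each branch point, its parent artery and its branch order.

The sedative makes me pause, because I know it can spoil vascular imaging in this part of the brain. Chlorprothixene takes away much of the arteriolar dilation evoked by sound while leaving wide-field calcium looking healthy. That comes from example recordings, with no dependable figure for the loss, and the outcome isn't consistent across labs. If I were measuring responses, I would compare the same vessels awake, sedated and under 1% isoflurane before choosing.

But what actually goes in my spreadsheet? It holds only branch points and connections. I won't be playing sounds or measuring diameter or flow. An artery joins the same parent whether or not it can dilate, so a weakened response cannot alter any entry, and a drug comparison would tell me nothing useful.

What I do need is a still animal, well-filled vessels and enough overlap between tiles to follow every branch. I'll distinguish true junctions from crossings by focusing through them. I'm going ahead with chlorprothixene as planned.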